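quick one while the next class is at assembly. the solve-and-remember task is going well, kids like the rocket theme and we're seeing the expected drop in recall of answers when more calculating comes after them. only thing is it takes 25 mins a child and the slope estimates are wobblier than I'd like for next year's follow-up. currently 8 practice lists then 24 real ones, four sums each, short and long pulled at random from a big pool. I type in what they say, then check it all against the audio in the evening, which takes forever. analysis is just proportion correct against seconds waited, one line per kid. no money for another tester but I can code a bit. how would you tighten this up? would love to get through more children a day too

I'd stop drawing sums at random. That gives mostly middling waits, and slopes are pinned down by the extremes. Build matched lists where the last three sums are all short or all long in half the lists and mixed in the rest, pairing each pattern with both a short and a long first sum. You need the mixed lists because a long sum's own answer tends to be harder to recall, which would exaggerate forgetting if long sums always came together. Use comparable answer sizes and no repeated answers within a list. Give everyone the same set, interleaved.

Then try 16 real lists and three practices, adding more practice only if a child hasn't got the idea. That should take about 15 minutes. Check your existing data first: if recall is still climbing over the early real lists, keep more practice.

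Replace the separate lines with one mixed-effects logistic model of each answer's recall, using seconds waited, serial position and whether its own sum was long, with intercepts and waiting slopes varying by child. That steadies the noisy slopes and separates waiting from position and sum length. Simulate the new design from that fit, and keep 24 lists if 16 looks too wobbly. Individual change may stay noisy even when group change is clear.

To get your evenings back, have the program timestamp and score your entries, with a key to flag doubtful ones. Compare your existing live and corrected scores. If they agree about 98% of the time, check only flags plus a random 10%.

Finally, have each child fetch the next, and keep the rockets. If this year's children are your baseline, run about 20 on both versions before switching.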